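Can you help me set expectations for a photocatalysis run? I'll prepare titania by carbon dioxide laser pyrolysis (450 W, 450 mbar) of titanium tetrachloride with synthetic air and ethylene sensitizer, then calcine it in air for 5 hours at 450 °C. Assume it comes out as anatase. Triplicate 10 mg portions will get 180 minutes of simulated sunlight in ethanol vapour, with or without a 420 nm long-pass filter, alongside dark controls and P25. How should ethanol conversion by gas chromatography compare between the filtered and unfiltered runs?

Anatase has a band gap of about 3.2 eV, so it absorbs at wavelengths below roughly 390 nm. Simulated sunlight supplies a few percent of its energy in that region, enough to drive ethanol oxidation when oxygen is present. A 420 nm long-pass filter removes essentially all of those photons.

Could carbon from the ethylene dope the lattice and give it a visible response? Ethylene can certainly leave carbon in the raw powder, but your synthesis contains air, which favours Ti–O over Ti–C bonding, and you then calcine for five hours at 450 °C. In particles this small, that treatment should burn off most deposited carbon and oxidise titanium-bound carbon too. To rival the ultraviolet response, enough would have to survive to absorb visible light substantially and produce reactive charge carriers. That is unlikely after this calcination, so you can expect ordinary anatase behaviour.

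P25 should follow the same pattern, since even its rutile component absorbs only up to about 410 nm. The dark controls will account for ethanol lost through adsorption, and acetaldehyde formation will distinguish reaction from simple uptake. Absolute conversion will depend on your lamp intensity, ethanol loading and reactor geometry.

Expect clear conversion in the unfiltered runs, giving mainly acetaldehyde at first and more carbon dioxide as oxidation proceeds, and far lower conversion behind the filter, at or only slightly above the dark controls.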